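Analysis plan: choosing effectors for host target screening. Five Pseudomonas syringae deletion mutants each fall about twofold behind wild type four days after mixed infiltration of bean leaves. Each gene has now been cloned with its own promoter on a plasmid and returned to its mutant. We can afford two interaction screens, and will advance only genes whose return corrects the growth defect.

No candidate will be dropped on early counts, because plasmid rescue can emerge a week or more after the defect. Mutants and complemented strains will compete separately against wild type at 1:1, with harvests on days 4, 7 and 14. The late plateau, day 14, is primary.

We will analyze log[(test/wild type recovered) ÷ (test/wild type inoculated)] with confidence intervals. A gene qualifies if its complemented strain significantly exceeds a mutant that is still attenuated. Evidence for this timing is limited, so a wild-type growth curve will confirm the dates.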